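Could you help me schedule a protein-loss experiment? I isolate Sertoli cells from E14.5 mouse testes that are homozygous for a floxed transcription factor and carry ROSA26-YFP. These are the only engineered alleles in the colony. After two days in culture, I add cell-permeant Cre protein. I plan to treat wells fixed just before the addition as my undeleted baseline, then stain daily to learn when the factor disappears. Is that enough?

Your cells have no source of Cre until you add it, so your baseline is sound. Trouble arises with a transgene such as AMH-Cre, which is cited as acting at E14–15 but can label essentially all Sertoli cells by E12.5. Results with that driver vary between labs, and its users should check earlier embryos. Here, your pipette sets the earliest possible onset, so proceed as planned.

1. Fix baseline wells, then add Cre or vehicle to the rest. Treat reporter cells with wild-type target alleles too, to reveal Cre toxicity.
2. Fix wells daily for about four days, extending if protein persists.
3. Stain for YFP, the factor and a Sertoli marker that does not depend on it.
4. For each independent isolation, calculate the fraction of Sertoli cells that are YFP-positive and the fraction of those lacking the factor.
5. Confirm target excision by PCR on sorted YFP-positive cells.

Report loss as the interval between the last day with protein and the first without it, counted from Cre addition.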